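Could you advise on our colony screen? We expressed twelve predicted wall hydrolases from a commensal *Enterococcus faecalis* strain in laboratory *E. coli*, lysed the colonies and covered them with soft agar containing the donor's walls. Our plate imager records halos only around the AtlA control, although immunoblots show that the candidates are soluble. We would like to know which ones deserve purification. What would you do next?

Repeat the overlay using autoclaved cells of your donor carrying Δ*ponA* Δ*pbpF* Δ*pbpZ*, which reduces cross-linking. Modest cutting may clear this looser wall while leaving normal walls opaque. Stay in the donor's background, because foreign walls can be poorer substrates. Pour separate overlays with unstripped cells and cells stripped with trichloroacetic acid, as polymer removal helps certain hydrolases and silences others. I am extending limited evidence from gels, so run matching overlays of autoclaved parental cells. Purify the halo producers first, without declaring the others inactive.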